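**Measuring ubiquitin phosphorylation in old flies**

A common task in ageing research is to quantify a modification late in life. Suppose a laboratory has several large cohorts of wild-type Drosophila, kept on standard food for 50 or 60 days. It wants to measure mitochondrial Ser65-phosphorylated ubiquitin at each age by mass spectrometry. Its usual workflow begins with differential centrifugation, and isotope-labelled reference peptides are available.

Sample choice depends on the animals. In parkin nulls, the mark collects on chronically disrupted mitochondria that crude isolation largely misses, so whole-fly detergent lysate is needed. These cohorts are aged wild types, for which mitochondrial fractions work in mass spectrometry.

Proceed with the usual enrichment. Homogenise cold with protease and phosphatase inhibitors, clear at 800–1,000 × g and pellet at 10,000 × g. Digest equal amounts of protein, add the reference peptides, enrich phosphopeptides and quantify pS65-Ub against its standard. Concentrating mitochondria here helps to bring a scarce modification within reach.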